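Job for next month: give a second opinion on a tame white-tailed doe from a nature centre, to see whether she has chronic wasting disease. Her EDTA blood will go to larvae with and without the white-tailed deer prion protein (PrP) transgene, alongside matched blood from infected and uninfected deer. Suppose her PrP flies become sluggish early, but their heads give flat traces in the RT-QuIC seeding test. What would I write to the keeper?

I could not write that she is clear. Flat traces are what these flies give after infected deer blood, even as it hastens their loss of climbing and their death.

"Sluggish" needs a number, though, so I must measure from the start. For each blood and line, I will keep three vials of 15 mated females of one age. Every week I will knock them down and count the upper and lower zones after the same delay. With N flies, the index is (N + top − bottom)/(2N). I will also note deaths three times weekly and compare survival by log-rank test.

Then I ask two things. Do her PrP flies deteriorate faster than those given uninfected blood? Are her non-PrP flies spared? If both answers are yes and the reference bloods behave, she is presumptively positive regardless of the traces.

I cannot tell the keeper how often such a call is wrong. My letter would therefore report the climbing defect and ask for a lymphoid biopsy for immunohistochemistry.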